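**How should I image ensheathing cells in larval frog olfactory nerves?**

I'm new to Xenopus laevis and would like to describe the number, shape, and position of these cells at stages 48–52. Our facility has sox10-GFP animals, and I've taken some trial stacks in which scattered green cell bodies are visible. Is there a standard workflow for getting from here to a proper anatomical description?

**Best answer:** Add a vimentin stain and use that channel to find your cells. It shows around 300 fusiform, bipolar cells spread through the nerve, with processes wrapping the axon bundles. Sox10 is a sensible guess from other vertebrates, but here the GFP reporter picks out just a few round cells, mainly at the surface, and anti-GFP doesn't change that. You would get number, shape, and position all wrong.

Start with live larvae and label their axons by nasal electroporation of fluorescent dextran. Wait about three days, fix for one hour, and make 300 µm horizontal slices. Give the vimentin antibody two nights at 4°C, diluted 1:250, and finish with your secondary and a nuclear dye for counting.

At the microscope, scan from the top of the nerve to the bottom. Make digital cross-sections at the front, middle, and back, and look for stained processes enclosing the axons. Leave out the bulb, where vimentin also marks radial glia.

When scoring, consider each cell's marker, form, and depth, and how common its type is. Abundant bipolar cells running through the interior are putative ensheathing cells. The few dozen flat, fibronectin-positive cells around the outside are probably fibroblasts and may stain for vimentin too. The occasional round surface cell labeled by mpeg1-GFP is a macrophage.

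For true cell shapes, electroporate individual cells with dextran, as the antibody shows only their cytoskeleton. You may fill both deep bipolar cells and shorter, sheet-like surface cells that haven't been firmly identified.

Keep an overview, close-ups, and cross-sections of your scattered green cells, but name them "sox10-GFP-positive cells," since their identity is unknown.

Not every lab sees the same thing, and the supporting data are thin. Count both labels in a pilot, and repeat that check whenever you change line, stage, or species.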